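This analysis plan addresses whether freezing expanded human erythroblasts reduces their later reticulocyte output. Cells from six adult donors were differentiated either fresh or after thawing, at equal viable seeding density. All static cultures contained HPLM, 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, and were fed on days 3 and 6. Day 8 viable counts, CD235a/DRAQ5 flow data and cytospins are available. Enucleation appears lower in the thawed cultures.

Both arms were grown in human plasma-like medium (HPLM) with sufficient serum, transferrin and erythropoietin. Low day 8 enucleation calls for a basal medium comparison when cells are differentiated in a base such as IMDM, which can roughly halve the rate even with added plasma. That cause is absent here, so the usual paired analysis will proceed without another medium arm.

Enucleated cells will be defined as CD235a-positive and DRAQ5-negative, using the same gating strategy throughout and checking against cytospins. Extruded nuclei, which measure under about 7 µm, will be excluded from counts.

The primary outcome will be yield per input erythroblast, calculated as viable count × enucleated fraction ÷ cells seeded. Replicate wells will be averaged within each donor and arm. Log yields will be compared with a paired t test, and the geometric mean ratio of thawed to fresh yield will be reported with its 95% confidence interval. Cell number and enucleated fraction will also be shown separately. A consistent deficit will be attributed to freezing and thawing under these culture conditions.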